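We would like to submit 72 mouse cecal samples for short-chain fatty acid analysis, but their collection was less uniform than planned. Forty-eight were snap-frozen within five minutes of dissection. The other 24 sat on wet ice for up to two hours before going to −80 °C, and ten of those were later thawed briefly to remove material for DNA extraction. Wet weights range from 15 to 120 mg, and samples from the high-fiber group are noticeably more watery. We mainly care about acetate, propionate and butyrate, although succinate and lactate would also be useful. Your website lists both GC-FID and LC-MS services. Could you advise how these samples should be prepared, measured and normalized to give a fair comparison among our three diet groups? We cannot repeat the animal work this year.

These samples are usable, and I would choose LC-MS with 3-nitrophenylhydrazine derivatization and isotope-labeled internal standards. It covers all five acids and suits your smallest samples. GC-FID is a cheaper choice for acetate, propionate and butyrate alone, but routine methods miss lactate and succinate.

First, tabulate handling against diet. Fermentation can continue slowly on ice and resume on thawing, and lactate and succinate are especially vulnerable. If handling is spread across diets, include it as a three-level factor, account for cage, and confirm the findings in the 48 snap-frozen samples. If it largely coincides with one diet, no normalization can separate the two effects.

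Ship on dry ice without further thawing, with weights and handling histories. Each sample should be homogenized whole in cold 50% acetonitrile, at about 10 to 20 microliters per mg, with standards added at extraction. Randomize the run order and include blanks and a pooled quality control every ten injections or so.

Report micromoles per gram wet weight, with dry weight values alongside, because extra water in the high-fiber group can hide greater production. Determine dry mass from a separate portion of homogenate, since drying loses volatile acids. If you recorded total cecal content weights, also report the amount per cecum, which often captures a fiber effect best. Base lactate and succinate conclusions on the snap-frozen samples.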